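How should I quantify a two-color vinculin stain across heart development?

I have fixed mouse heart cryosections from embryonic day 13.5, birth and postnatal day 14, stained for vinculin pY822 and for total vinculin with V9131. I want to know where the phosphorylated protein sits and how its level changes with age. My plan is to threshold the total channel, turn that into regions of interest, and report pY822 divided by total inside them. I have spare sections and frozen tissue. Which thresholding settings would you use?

Best answer: Don't draw your regions from the V9131 channel at any threshold. In fixed developing mouse heart, pY822 appears mainly as cytoplasmic puncta that V9131 and V4505 do not label. Those monoclonals show adhesions, so your regions would exclude most of the real phospho-signal. Phosphorylation may alter the conformation and hide their epitopes, but that is unproven, and there is no established overlap coefficient to aim for.

Do this instead:

1. Keep your three ages. Expect strong signal at embryonic day 13.5, plenty at birth and little by postnatal day 14. Add uninjured adult heart as a low-signal comparison.

2. Stain your spare sections for pY822 with alpha-actinin to identify cardiomyocytes and N-cadherin to identify junctions. Draw all regions from these two markers.

3. Image whole cells at high magnification on a confocal, using single planes or very thin projections. Show each channel, a merge, and insets covering both interior and border.

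4. Check specificity by removing the epitope. Real puncta disappear in newborn hearts with the non-phosphorylatable Y822F mutation. If you cannot get these, phosphatase treatment and a second pY822 antibody are useful but weaker checks. Poor overlap with V9131 does not mean the stain failed.

5. Set thresholds from negative controls, subtract background, and measure mean pY822 intensity over the entire cardiomyocyte area.

6. For location, divide mean junctional intensity by mean cytoplasmic intensity. A value clearly above one indicates junctional enrichment. Do not treat your proposed phospho-to-total image ratio as a fraction phosphorylated, because the antibodies see different pools.

7. Run the frozen tissue on a denaturing immunoblot. The phospho-band divided by the total band should fall with age, along with the staining.

Junctional pY822 can occur after infarction or with increased contractility, but don't use those patterns to decide where to look in normal development.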